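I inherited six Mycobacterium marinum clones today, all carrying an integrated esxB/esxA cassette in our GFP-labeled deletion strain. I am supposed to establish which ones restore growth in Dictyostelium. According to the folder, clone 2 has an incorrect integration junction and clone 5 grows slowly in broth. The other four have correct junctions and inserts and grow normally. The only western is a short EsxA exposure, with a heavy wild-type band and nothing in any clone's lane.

I first need to decide how much that western can tell me. It detects wild-type amounts of EsxA, but intracellular growth appears to need far less. An antibody raised against the M. tuberculosis protein could miss a little EsxA, and expression in broth may differ from expression in amoebae. Rejecting blank lanes could cost me every working clone. My provisional expectation for the correct ones is growth near wild type.

I will therefore sort by genotype and broth growth. Clones 2 and 5 are out, and I will confirm that the others still lack the native locus. Assuming they do, I am choosing 1, 3, and 4 now and will report all three.

To describe expression, I will probe lysates and filtrates for both proteins, taking long exposures beside the deletion mutant. Diluted wild-type lysate will give me a detection limit. A trace of EsxB would indirectly support EsxA production, since they are coexpressed.

Next come at least three independent infections, each including wild type and the mutant. I will check that starting loads are similar, follow fluorescence at 25°C, and divide each curve by its initial value. I am fixing the endpoint at 72 hours.

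From those fold changes, I will calculate (complement − mutant)/(wild type − mutant), taking uncertainty from variation between experiments. Zero means no rescue and one means full rescue. I will accept clones that consistently outgrow the mutant and approach wild type, and report their expression separately.

If rescue fails, I will check the envelope lipid PDIM by thin-layer chromatography. Hemolysis cannot substitute, because it can remain normal without PDIM. Reduced but detectable EsxA secretion would be a weak explanation by itself.

The evidence behind my expectation is narrow, and the minimum EsxA requirement is unknown, so the infections must decide. Even full rescue will not establish normal secretion, hemolysis, vacuole damage, or animal virulence.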